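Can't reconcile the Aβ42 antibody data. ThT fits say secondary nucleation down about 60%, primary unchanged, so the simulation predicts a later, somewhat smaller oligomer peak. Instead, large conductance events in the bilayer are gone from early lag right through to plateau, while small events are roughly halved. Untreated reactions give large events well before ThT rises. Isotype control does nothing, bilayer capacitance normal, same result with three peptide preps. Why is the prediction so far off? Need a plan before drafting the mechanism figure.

My best bet is that the large events come from oligomers formed mainly by primary nucleation, and that the antibody neutralises them after they form. Your simulation predicts how many oligomers exist, whereas the bilayer reports those that are membrane active. Binding could block insertion or assembly in the membrane while leaving the fitted primary rate unchanged. A 60% cut in secondary nucleation alone should still leave some large events, especially in early lag. The halved small events are the better fit for a secondary product.

There are two other possibilities:

- Large events may depend steeply on oligomer concentration, so a modest drop halves the small events and makes large ones too rare to catch.
- Large pores may come from a minor, fibril-generated population that the antibody preferentially suppresses. Their early appearance favours a primary origin but doesn't prove it, because secondary nucleation is already active during the lag.

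Do a spike-in first. Split an untreated aliquot that gives both event sizes, add antibody, isotype or buffer for about five minutes, and record at your usual final concentrations. If only the antibody removes the large events, you have direct neutralisation. Then follow up according to the result:

- If the events vanish, titrate the antibody and try Fab at matched binding-site concentration to test for cross-linking. Add antibody to already conducting bilayers too, to distinguish blocked insertion from action on existing pores.
- If they persist, dilute untreated samples two-, four- and eightfold. Losing large events when the small ones halve would support the concentration explanation.
- If neither reproduces the pattern, altered formation is likelier. Measure oligomers by SEC with a readout the antibody cannot mask.

Whatever the result, test origin separately. Plot each event class against fibril mass, and run reactions with about 2% seeds (enough to largely remove the lag), with and without antibody. Also try an unrelated secondary-nucleation inhibitor, sampling at each reaction's own half-time. If large events are primary, seeding alone should make them scarce, while that inhibitor should spare them and reduce the small ones.

Use matched recording times across several bilayers, and report zero events as an upper limit (about three divided by total recording time, at 95% confidence for independent events).

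For the figure, draw inhibition of secondary nucleation as supported. Put the large-pore oligomers on a separate primary branch, dashed until the origin tests agree, and keep their neutralisation dashed until the spike-in confirms it.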